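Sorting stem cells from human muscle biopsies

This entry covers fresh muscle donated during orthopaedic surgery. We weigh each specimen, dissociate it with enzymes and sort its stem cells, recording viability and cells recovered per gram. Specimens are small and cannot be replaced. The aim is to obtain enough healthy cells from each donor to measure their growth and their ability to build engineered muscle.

1. Prepare buffers that day with 10 µM SB202190 and 2.5 µM SP600125, using one-tenth strength for specimen collection and washes. These block p38 and JNK, which digestion activates at the expense of survival and potency. Chilling after a conventional long digest comes too late.
2. Mince in collagenase A (2 mg/mL), dispase II (3 mg/mL), DNase I (10 µg/mL), 0.4 mM CaCl₂, 5 mM MgCl₂ and both inhibitors, so that protection precedes warming.
3. Digest for two 20-minute rounds at 37 °C, agitating gently every 10 minutes. Between rounds, decant released cells into ice-cold inhibitor buffer and renew the enzymes. This spares freed cells further stress.
4. Pool, filter, pellet, lyse red cells and stain, maintaining inhibition into the sorter's collection tube.
5. Select live, lineage-negative cells positive for CD29, CD56 and α7-integrin. Gate them as CD34-negative, because human cells differ from mouse cells here.
6. Split an early specimen and check yield and viability against DMSO alone. Human evidence is weak and does not separate the drugs from digestion time.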